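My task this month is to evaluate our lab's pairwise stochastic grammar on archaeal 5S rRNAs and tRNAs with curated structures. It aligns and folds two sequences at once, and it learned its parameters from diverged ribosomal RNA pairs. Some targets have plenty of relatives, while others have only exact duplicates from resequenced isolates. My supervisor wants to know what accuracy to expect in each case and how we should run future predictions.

The usual shortcut is to treat identical inputs as equivalent to one sequence, since they contain no covariation. That overlooks what the model may have learned about conservation. If unchanged positions suggest stems, a duplicate makes even loops look paired. I should expect the same sensitivity as single-sequence folding but a positive predictive value (PPV) up to about ten points poorer.

First, I will train the pairwise grammar and its single-sequence parent on the same structures. Each target gets folded alone, against itself, and against a diverged homolog where available. Only the target's structure gets scored.

Second, I will tabulate sensitivity as correct/reference pairs and PPV as correct/predicted pairs. Their quotient, sensitivity/PPV, counts predictions per reference pair. If self-comparison pushes it up with sensitivity unmoved, I have overcalling. If sensitivity plunges, I should look for an implementation error.

Third, I will use the emission parameters to compute P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. Anything above one suggests that identity promotes pairing, though transition probabilities also have a say.

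Fourth, I will recommend partners of about 55–80% identity, which may lift both metrics by around twenty points. Sensitivity can benefit across roughly 40–90%, but I expect little gain above 90% or below 25%. Binning our curated examples by identity will locate our own useful window.

Fifth, targets with nothing but duplicates will be folded alone, and their self-comparisons will serve as controls.

I must tell my supervisor that these expectations have a slim basis, limited to short RNAs and most-probable-parse decoding in a single model. The conservation account is plausible but untested on its own, and harm from nearly identical partners is an inference. Thermodynamic methods that ignore conservation, or models that adjust for evolutionary distance, may escape the problem.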